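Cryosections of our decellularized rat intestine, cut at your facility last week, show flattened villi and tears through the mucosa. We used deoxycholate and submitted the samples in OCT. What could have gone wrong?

My best bet is freezing and sectioning damage, since decellularized mucosa has very little support, although the villi may have collapsed before submission.

1. The OCT may not have infiltrated. Watery scaffolds form ice crystals and tear. Use 15% then 30% sucrose, followed by equal parts 30% sucrose and OCT for a few hours. If your stains allow, fix first in 4% PFA for one to two hours.

2. Decellularization may have flattened the villi. Fast flushing, vigorous shaking or long deoxycholate exposure can all do this. Reduce flow or exposure, keep the tissue submerged and handle only the ends.

3. Embedding may have compressed the mucosa. Gently fill the lumen with diluted OCT, stand short rings upright and freeze in isopentane on dry ice.

4. Our cutting may have caused the tears, particularly if they all follow the cutting direction. A recut at 12 to 16 µm, around minus 20 °C, with a fresh blade and charged slides would test that.

The quickest check is to open a leftover unfrozen piece under PBS and inspect it with a dissecting microscope. Upright villi point to freezing or cutting, while flat ones implicate decellularization. Include untreated intestine in your next submission, and if cryosections still tear, try paraffin after supporting the fixed scaffold in agarose.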